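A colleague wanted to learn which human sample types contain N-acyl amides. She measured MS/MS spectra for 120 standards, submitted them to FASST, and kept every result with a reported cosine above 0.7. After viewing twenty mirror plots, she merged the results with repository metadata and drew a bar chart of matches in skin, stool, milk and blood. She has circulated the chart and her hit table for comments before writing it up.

The chart is not ready to interpret, because its bars count candidates. The reported scores come from simplified spectra, and lipids with a few common fragments can look alike once other peaks are dropped. Overcounting can reach an order of magnitude, although only recalculation will show its size here. Viewing twenty plots leaves the rest of the table untested.

She should retrieve the original spectrum for every hit through its universal spectrum identifier and exclude those she cannot obtain. She should then match unfiltered peaks one-to-one within 0.02 Da, using the same intensity scaling on both sides. The raw cosine is the sum of paired intensity products divided by √(Σa² × Σb²), where both sums cover all peaks. A score above 0.7 and at least three matched ions make a reasonable initial filter.

The revision should list the surviving fraction for each standard and show both charts, stating whether they count spectra or samples. Shrinking all bars equally would be wrong, because uneven losses can reorder them. Any amide central to her argument still needs confirmation against its standard under identical conditions.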